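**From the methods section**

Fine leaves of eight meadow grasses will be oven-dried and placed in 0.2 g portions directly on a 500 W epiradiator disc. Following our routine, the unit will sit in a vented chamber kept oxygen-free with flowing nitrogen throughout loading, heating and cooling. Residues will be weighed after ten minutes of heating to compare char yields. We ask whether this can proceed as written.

**Colleague's comment**

Very thin samples under severe heating can react so abruptly that they become indistinguishable. In air, fine grass can burst into flame on touching this disc, and measurable delays of about 1–4 s call for mesh 1 cm above it, at 370–400 °C.

Instant ignition needs oxygen, though, and this chamber has none. The leaves will decompose without flaming, and their char will remain to be weighed however quickly it forms.

The plan can proceed. Keep the samples on the disc, heat each for the same ten minutes, cool under nitrogen, and express the residue as a fraction of initial dry mass.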